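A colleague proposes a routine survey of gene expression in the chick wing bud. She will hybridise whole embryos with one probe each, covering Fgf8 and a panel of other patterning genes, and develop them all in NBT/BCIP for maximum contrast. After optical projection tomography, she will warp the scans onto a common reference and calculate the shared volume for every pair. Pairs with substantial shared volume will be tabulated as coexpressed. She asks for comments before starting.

The plan will locate broad domains, but its Fgf8 entries would be misleading. Fgf8 is expressed only in the bud's apical ectodermal ridge. In stage 22 buds warped by landmarks, its dark NBT/BCIP signal extends into the underlying mesenchyme and overlaps Shh. The proposed calculation would count those separate tissues as one coexpressing region. A plausible but unconfirmed explanation is that the stain masks the anatomical autofluorescence needed to position landmarks on the ridge.

I recommend revising the work in the following order.

First, divide the panel by purpose. For broad domains, where a slightly misplaced edge changes nothing, she should keep NBT/BCIP and stop development at a moderate level. Strong ridge expression that will be compared with its neighbours should be detected with fluorescent tyramide.

Second, prepare the tyramide embryos without glutaraldehyde in the fixative, since it raises autofluorescence. After hybridising the DIG probe, she should apply peroxidase-linked anti-DIG and use an Alexa Fluor 568 tyramide kit as directed, with enough extra volume for whole embryos.

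Third, scan and warp stage-matched specimens, and calculate the shared volumes. Tyramide gives a more closely confined Fgf8 domain, with markedly less overlap with Tbx3. This is established in stage 24 buds, whose age may contribute to the advantage.

Fourth, flag every pair whose overlap lies in or against the ridge, and hybridise sections for those genes. This matters most for the table, because warped data cannot reliably separate touching layers with either detection method. Simply deleting the flagged pairs would also be wrong. Wnt5a really does share the ridge with Fgf8, and the maps can even understate its expression there.

With these changes she should proceed, entering a ridge pair as coexpressed when sections show both genes in the same part of one layer, and as adjacent when they show separate layers.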